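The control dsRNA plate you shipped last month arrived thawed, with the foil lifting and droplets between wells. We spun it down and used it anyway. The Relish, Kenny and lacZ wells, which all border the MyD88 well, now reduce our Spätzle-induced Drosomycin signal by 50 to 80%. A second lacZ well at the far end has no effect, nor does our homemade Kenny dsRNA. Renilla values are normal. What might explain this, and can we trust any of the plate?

MyD88 dsRNA most likely leaked into its neighbors under the loose foil, and spinning can't undo that. Your inactive distant lacZ and homemade Kenny both support this. I wouldn't trust any of the plate, since other mixing could be invisible in this assay.

1. Retire it and use a replacement shipped on dry ice, or make dsRNA from clean templates. Spin the new plate before unsealing.
2. Repeat experiments that relied on it, especially those normalized to the affected lacZ well. Even clean Relish dsRNA may lower your signal, since Spätzle-induced Drosomycin can need Relish in S2 cells. That may not hold in every stock, so retest it beside clean Kenny.
3. For confirmation, measure MyD88 mRNA after three days with the neighboring versus distant lacZ, using qPCR primers outside the dsRNA region. A drop with only the neighbor confirms carryover.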